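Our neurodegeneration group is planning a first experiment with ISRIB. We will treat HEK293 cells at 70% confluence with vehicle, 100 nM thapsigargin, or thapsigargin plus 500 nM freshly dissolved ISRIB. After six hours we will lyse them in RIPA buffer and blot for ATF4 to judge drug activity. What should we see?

You are judging a drug by a single output, which misleads in cells where that output stays on while others respond. That can happen in rat cortical neurons, where ISRIB may partly restore translation yet barely lower ATF4, making good drug look dead. The cause is unknown and findings vary among labs, so anyone using neurons should check both outputs.

Your cells, however, are HEK293, in which this very treatment blocks ATF4 induction, so the band is a fair guide. Run the three conditions as planned. Expect little ATF4 with vehicle, a strong band with thapsigargin, and a much fainter one with ISRIB, and take that drop as evidence of activity.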